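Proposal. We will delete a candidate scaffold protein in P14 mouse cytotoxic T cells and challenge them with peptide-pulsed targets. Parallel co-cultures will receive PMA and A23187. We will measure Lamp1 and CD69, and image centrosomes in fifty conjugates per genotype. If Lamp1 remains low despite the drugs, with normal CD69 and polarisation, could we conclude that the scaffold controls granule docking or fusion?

Review. Not yet. The argument treats a missing response as the failure of one process, although the response has other prerequisites. Such assays make functional things look broken. Dividing reporter cells, for instance, can miss real α-synuclein seeds, possibly because aggregates must also grow fast enough to keep pace with division.

Your further prerequisite is attachment. Granule machinery may be perfectly capable in cells that cannot grip, and imaging only successful conjugates would conceal that. The scaffold would then be placed too far downstream.

PMA and ionophore bypass TCR signalling, but robust degranulation can still require integrin adhesion and force transmission. Talin loss can reproduce every result you describe. Experience differs among laboratories, so please establish your own drugs-only response, and test drugs plus targets with 10 µg/mL LFA-1-blocking antibody against an isotype control.

Add flow cytometric conjugate counts, ICAM-1 adhesion and DNA tension probes, since binding can occur without pulling. Until these prove normal, report only that the gene is required for efficient target-induced degranulation, that bypassing proximal signalling does not rescue it, and that adhesion, granule delivery and fusion remain candidates.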